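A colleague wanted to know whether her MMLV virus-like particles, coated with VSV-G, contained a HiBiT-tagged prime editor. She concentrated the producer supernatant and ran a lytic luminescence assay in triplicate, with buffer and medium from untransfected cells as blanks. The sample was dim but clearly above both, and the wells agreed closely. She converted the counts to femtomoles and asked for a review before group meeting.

Most people would start as she did, by subtracting the medium blank and crediting the remainder to the editor. However, neither of her blanks contains particles. MMLV particles bearing VSV-G can give light in this assay without any tag, enough to explain a dim sample entirely. Close replicates do not exclude this.

She should make about three independent preparations carrying the editor without HiBiT, concentrate them identically, and measure every preparation by p30 ELISA. Both kinds then go on one plate, undiluted and diluted tenfold and a hundredfold, with buffer and standards.

After subtracting buffer, she should calculate S = T − U × (Pt/Pu) within the linear range. T and U are the tagged and untagged readings, and Pt and Pu are their p30 inputs. Conversion to femtomoles is justified only if S exceeds three standard deviations of the untagged preparations at that input. Otherwise, her slide should say "undetected above particle background."

A weak positive needs an editor immunoblot. Calling it packaged also requires protease protection or fractionation, with untagged particles treated alongside.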